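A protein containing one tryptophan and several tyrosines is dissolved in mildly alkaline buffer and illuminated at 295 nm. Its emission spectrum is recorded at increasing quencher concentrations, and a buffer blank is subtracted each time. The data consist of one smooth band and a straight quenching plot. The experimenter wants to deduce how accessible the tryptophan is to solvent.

First measure a tryptophan-free variant under identical conditions. The need follows from how the signal arises. A tyrosine's ionized fraction is 1/(1 + 10^(pKa − pH)), which reaches half at pH 8 if the protein lowers its pKa to 8. Tyrosinate absorbs at 295 nm and emits at 340-345 nm. Intensities add, so if it supplies fraction f of the light, the initial quenching slope is K = (1 − f)K(Trp) + fK(tyrosinate). One slope cannot separate these terms, but the variant approximates f. If f is appreciable, substitute 7-azatryptophan at the site and excite it selectively at 310 nm.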